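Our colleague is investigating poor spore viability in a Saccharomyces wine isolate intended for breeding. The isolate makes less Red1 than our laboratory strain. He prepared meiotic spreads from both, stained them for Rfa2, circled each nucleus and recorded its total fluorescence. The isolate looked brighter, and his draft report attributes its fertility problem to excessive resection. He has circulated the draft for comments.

Withhold that conclusion until a hotspot Southern blot shows longer tracts, with break levels measured separately. In laboratory yeast, reduced Red1 favors large RPA clumps in DAPI-poor areas, and circling the nucleus counts them although they form even without resection. Whether this isolate has them is unknown, so inspect the DAPI overlays. If it does, stain rad50S derivatives of both strains, which break DNA without resecting it, and use them to set size and DAPI cutoffs. Then report clump frequency separately from chromosomal foci and tracks, keeping the nuclei that contain clumps.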